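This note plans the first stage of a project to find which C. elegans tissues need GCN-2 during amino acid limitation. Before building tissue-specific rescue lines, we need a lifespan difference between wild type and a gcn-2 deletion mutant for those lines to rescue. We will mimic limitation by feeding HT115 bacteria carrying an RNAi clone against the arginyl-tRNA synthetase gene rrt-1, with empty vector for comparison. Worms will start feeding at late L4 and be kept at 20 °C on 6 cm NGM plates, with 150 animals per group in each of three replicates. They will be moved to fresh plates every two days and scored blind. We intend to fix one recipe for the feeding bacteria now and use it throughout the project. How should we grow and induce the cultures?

My default would be to grow HT115 with ampicillin and induce on IPTG plates, aiming for strong knockdown. But the purpose here is a lifespan difference that depends on GCN-2, so I need to ask whether strong knockdown would deliver one.

Starting at late L4 avoids larval arrest. Frequent transfers keep food fresh and remove progeny, empty vector controls for the bacterial strain, and replication with blind scoring handles noise and bias.

None of that establishes the right dose. Partial loss of the synthetase should raise uncharged tRNA and make GCN-2 useful. Severe loss of this essential enzyme could cripple translation in both genotypes, while slight loss might challenge neither. I could therefore get reproducible survival curves and wrongly conclude that GCN-2 hardly matters. Induction influences that dose, and nothing stated tells me where a standard recipe would land. One pilot is cheap beside building rescue lines around the wrong condition.

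I would grow a fresh colony overnight at 37 °C in LB with 100 µg/mL ampicillin and 12.5 µg/mL tetracycline, dilute 1:100 into LB with ampicillin alone, and grow to an OD600 near 0.6. I would then split the culture, giving half 1 mM IPTG and leaving half uninduced for three more hours. Both would be concentrated to the same density, seeded on NGM with 1 mM IPTG and 25 µg/mL carbenicillin, and left overnight at room temperature.

Before fixing the recipe, I would compare both genotypes on the preinduced culture, the plate-induced culture, and the latter diluted to a half and a tenth with empty-vector bacteria, alongside matched vector controls. I would adopt the condition giving the clearest genotype gap beyond that on vector, then confirm it in the three planned replicates.

I expect the mutant to die sooner under partial knockdown, and I lean toward plate induction alone. My confidence in any particular strength is low, so I would lock the recipe only after that pilot.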